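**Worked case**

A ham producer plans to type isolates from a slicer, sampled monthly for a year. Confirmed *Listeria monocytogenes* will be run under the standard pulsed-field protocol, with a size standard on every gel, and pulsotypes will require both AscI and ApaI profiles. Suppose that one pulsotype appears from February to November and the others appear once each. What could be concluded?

Drift between gels is the usual concern, but the common size standard allows them to be aligned.

A subtler question is whether requiring two profiles excludes an atypical group. Sorting mutated B cells by the marker GL7 does so, probably because maturing cells lose it. Such bias needs real targets that consistently lack the required feature. In *L. innocua*, whole clones lack usable ApaI patterns, so the same requirement can delete long-term residents.

These isolates, however, are *L. monocytogenes*, the species for which the protocol was developed and in which both enzymes routinely work. Ordinary two-enzyme pulsotypes are appropriate. The producer should group isolates by both patterns and report one strain recurring over nine months, with the rest sporadic in this sample. That supports persistence on the slicer, although repeated introduction with incoming meat would also produce recurrence.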